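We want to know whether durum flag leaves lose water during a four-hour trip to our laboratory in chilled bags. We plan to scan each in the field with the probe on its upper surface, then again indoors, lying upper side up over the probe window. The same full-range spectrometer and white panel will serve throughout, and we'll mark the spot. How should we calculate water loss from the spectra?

Most people would ask about differences between instruments, but you are using just one. What I notice is that the viewing side changes along with the condition you're testing. If a measurement is sensitive to an incidental property, any change in that property gets booked as a change in the thing you care about. In brain imaging, for example, enlarged fluid cavities may dilute spinal fluid proteins and also contaminate scans, possibly making the two look biologically linked.

Your indoor probe will look up at the lower face. On a common type of water index, that will add apparent water after the journey, so you could approve bags that let leaves dry.

The particular fact about wheat flag leaves is that their lower face returns more near-infrared light and less near 1600 nm. Indices contrasting those bands read it as wetter, although the strong bands near 1400 and 1900 nm favour the upper face. Structure or composition is the probable explanation. Turn the leaves over indoors, and test any candidate index on both faces of the same leaves. Alternatively, fit the PROSPECT leaf model and subtract the two equivalent water thicknesses, which carry no detectable face bias. Weigh a subset before and after travel to check the loss.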